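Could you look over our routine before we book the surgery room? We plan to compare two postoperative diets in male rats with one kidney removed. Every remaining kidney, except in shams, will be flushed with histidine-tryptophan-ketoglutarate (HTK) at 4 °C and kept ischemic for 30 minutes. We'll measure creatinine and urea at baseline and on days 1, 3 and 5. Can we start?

What caught my eye was the washout, since cells cut off from circulation depend on whatever replaces their blood. A poor substitute can outweigh the benefit of chilling. Cold saline can leave a rat kidney worse off, for longer, than 30 minutes of mild, warm clamping, probably because it supplies sodium without buffer while ion pumps are failing. It is similarly harmful at 4 and 15 °C. Results differ between labs, so anyone using saline should check it against clamping alone.

That problem needs saline in the vessels, though, and your bottle holds a buffered, low-sodium preservation solution. HTK causes less injury and works best at the temperature you've chosen. Go ahead as written, with identical surgery for both diets and the usual confirmation that shams stay normal.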